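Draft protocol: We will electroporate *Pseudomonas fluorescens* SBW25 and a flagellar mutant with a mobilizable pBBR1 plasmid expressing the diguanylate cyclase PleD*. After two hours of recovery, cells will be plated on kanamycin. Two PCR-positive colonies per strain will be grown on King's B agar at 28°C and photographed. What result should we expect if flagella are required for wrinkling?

Comments: The prediction is that something will fail to appear, and it depends on a construct checked only in fragments. Partial checks can pass DNA that no longer works, so two explanations can yield the same picture. You would expect a wrinkled parent and a smooth mutant if flagella matter, but also if the mutant's clones carry a damaged cyclase. The bias favours your hypothesis.

Electroporation is reported to rearrange pBBR1 plasmids carrying another cyclase, rup4959, in *P. putida*, where conjugation did not. The reason is unknown, and your host and insert may be unaffected. These changes should make a smooth result interpretable:

1. Introduce the plasmid by overnight triparental filter mating, using 0.75 mL each of recipient, *E. coli* donor and pRK600 helper, washed and concentrated to 50 µL.
2. Select on plates that support no parent alone, and score at least 50 exconjugants per strain after 48 hours, with empty-vector controls.
3. Compare plasmid from smooth clones with the original by whole-plasmid sequencing.
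4. Cure those clones, confirm the loss, remate and score another 50.
5. If smoothness persists, complement the flagellar mutation before attributing the phenotype to it.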